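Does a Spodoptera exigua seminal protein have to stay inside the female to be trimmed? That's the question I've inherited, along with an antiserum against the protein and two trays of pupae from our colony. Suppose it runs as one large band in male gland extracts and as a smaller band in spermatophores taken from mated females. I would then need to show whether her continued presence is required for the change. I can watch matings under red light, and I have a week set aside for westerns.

The essential move is to remove the female five minutes into copulation and then let the male carry on. In this moth he completes the spermatophore outside her, so collecting at the moment of separation would be too early. I'll start a timer at coupling, part each pair gently, and watch the live male until he has finished. I have no established completion time to go by, so I'll stay with them.

Dissection alone can't settle my question, because that spermatophore has been against her tissues throughout. I'll still collect some that way for comparison. Since cleavage advances with time, both kinds must be finished, frozen at the same interval after coupling began, and extracted identically. Accessory glands from virgin males go on the same gel to show the starting form.

PBP4 is cleaved in externally completed spermatophores, probably by a male protease, though secretions picked up from her during coupling could supply or activate it. If my smaller band appears there too, I'll report that trimming doesn't require her continued presence.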